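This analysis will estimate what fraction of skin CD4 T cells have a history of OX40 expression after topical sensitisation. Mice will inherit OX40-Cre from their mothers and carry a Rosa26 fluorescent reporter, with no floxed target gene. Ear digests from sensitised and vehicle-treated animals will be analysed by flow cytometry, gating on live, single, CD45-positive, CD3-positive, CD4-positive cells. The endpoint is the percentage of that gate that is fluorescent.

Treating every OX40-Cre-labelled cell as a T cell is the customary shortcut, and it fails in whole skin because the driver also recombines the reporter in healthy epidermis and hair follicles. That matters when total tissue fluorescence is the readout, or when a floxed gene might be lost from keratinocytes and alter the response.

Neither applies to this design. Keratinocytes lack CD45 and CD3, so labelled ones fall outside the gate. No gene is being knocked out, so there is no epidermal gene loss to influence the T cells indirectly. Sorting cells to measure deletion or building marrow chimeras would add nothing to this endpoint.

We will set the fluorescence threshold using Cre-negative reporter mice and apply the same gates to every sample. For each animal, we will divide the number of fluorescent CD4 T cells by the total number of gated CD4 T cells and multiply by 100. With the mouse as the unit of analysis, we will compare sensitised and vehicle groups directly in intact animals.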